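How much does a final sample remember? I've been reading about simulated digestion of oily drug formulations. The drug in the watery phase can plunge minutes after enzyme is added and then climb back, possibly because early digestion products briefly overwhelm the medium. The last sample understates the fall. That could happen wherever recovery continues while the observer waits.

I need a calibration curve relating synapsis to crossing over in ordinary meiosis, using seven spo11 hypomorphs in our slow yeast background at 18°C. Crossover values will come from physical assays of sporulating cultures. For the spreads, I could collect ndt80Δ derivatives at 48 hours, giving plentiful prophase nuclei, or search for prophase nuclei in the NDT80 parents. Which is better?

The first route leaves a long, unwatched interval in which a shortfall can be repaired. My arrest would be the digestion period, and the synapsis defect would be the dip that fills in. The mechanism differs: probably weak Spo11 just keeps cutting.

The uneven recovery is something I couldn't have guessed from the drug. Long arrest brings some severe alleles from occasional partial synapsis to some complex in nearly all nuclei, and leaves others almost unchanged. My points would rise by different amounts and might swap order.

I'll use the parents. A pilot around 30 hours will locate each strain's peak of Red1 staining and synapsis. There I'll score Zip1 in at least 100 Red1-positive nuclei, scanning extra spreads if they're scarce.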